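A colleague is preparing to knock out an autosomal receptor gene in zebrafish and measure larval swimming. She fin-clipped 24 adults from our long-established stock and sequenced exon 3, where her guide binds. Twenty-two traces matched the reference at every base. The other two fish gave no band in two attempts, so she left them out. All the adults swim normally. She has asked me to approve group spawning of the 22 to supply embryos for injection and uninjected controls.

I would hold the spawning until each parent is shown to have two intact copies. A chromosome that has lost a primer site contributes nothing to PCR, so a deletion carrier gives a perfect trace from its other chromosome. The two discarded fish may be homozygotes. If so, normal-looking carriers could produce mutant controls and shrink the apparent knockout effect.

1. Amplify exon 3 and a neighboring exon from all candidates of both sexes, alongside an unlinked control. If everything fails, extract fresh DNA. Repeated target failure with a working control suggests a homozygous deletion.

2. Map any suspected gap with amplicons along the gene, then sequence cDNA amplified between the retained flanking exons. Keep affected fish separately as references.

3. Estimate the carriers. Under random mating, an allele of frequency q gives q² homozygotes and 2q(1−q) carriers. If both failures prove to be homozygotes, q is about 0.3, and roughly two fish in five would be carriers. Even a sample this size with no failures would not clear the stock.

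4. Most importantly, measure exon 3 copy number in every intended parent by quantitative or digital PCR against a single-copy autosomal reference. Accept ratios near 1 and exclude those near 0.5. Validate the assay locally, ideally with known one-copy and two-copy fish.

5. Spawn cleared fish in single pairs, and check offspring copy number and swimming before combining families.

6. After editing, confirm that apparent homozygotes have two copies and that both parents carried the edit. An edit opposite a deletion also reads as homozygous.

The two blanks may yet turn out to be poor fin preparations, but the present data cannot tell us that.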